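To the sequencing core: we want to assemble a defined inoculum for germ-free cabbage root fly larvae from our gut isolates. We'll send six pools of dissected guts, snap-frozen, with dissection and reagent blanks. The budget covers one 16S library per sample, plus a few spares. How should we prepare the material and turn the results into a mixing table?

Background contamination is the usual fear with small guts, but your blanks will expose it. The harder matter is that read percentages will become numbers of live cells. Any marker that rises and falls with a cell's physiology can give some species more places in the mixture than they hold in the animal.

Ribosomal RNA is such a marker, however attractive it is for avoiding dead cells. It could inflate your dominant taxon or favour another, making good isolates seem useless. In onion maggots, strains that are beneficial at DNA-derived ratios can be worse for survival than sterility at RNA-derived ones. Reports from other labs vary, so for your fly this is only a suspicion.

We recommend total DNA, extracted by bead beating, with V3–V4 libraries. Use the spares for RNA from the same pools to see whether rankings differ. Divide each chosen genus's mean DNA abundance by their combined total, and use those fractions as volumes of equally dense viable suspensions. DNA has biases too, so confirm survival and weight against natural-community and germ-free larvae.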